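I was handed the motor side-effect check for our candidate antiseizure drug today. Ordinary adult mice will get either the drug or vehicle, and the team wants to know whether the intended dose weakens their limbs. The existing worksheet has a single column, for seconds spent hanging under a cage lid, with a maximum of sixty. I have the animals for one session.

Could an affected mouse still score sixty? Yes, if it stops moving, hooks its back feet and winds its tail around a wire. I could miss considerable weakness, so I'll film and score all three habits.

With no pilot possible, I'll also run three one-minute trials on a 3 mm rod over foam. Getting anywhere there means hauling up the hindquarters. I'll log lifting, travel and falls, and reaching a post will be a pass. I'm borrowing from one mutant line, so I need to see vehicle mice succeed. Failure could also reflect poor coordination.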